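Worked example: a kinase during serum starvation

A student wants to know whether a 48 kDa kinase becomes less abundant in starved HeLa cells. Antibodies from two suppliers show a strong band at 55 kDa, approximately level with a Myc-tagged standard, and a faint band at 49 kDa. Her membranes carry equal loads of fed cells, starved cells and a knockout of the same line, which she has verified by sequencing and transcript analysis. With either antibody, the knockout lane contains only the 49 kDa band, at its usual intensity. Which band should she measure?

She should measure the 55 kDa band.

Choosing a prominent band is risky when its identity rests only on brightness, agreement between suppliers and alignment with a tagged standard. Antibodies raised against overlapping regions can recognize the same unrelated protein, and a tag can slow the standard enough to place it beside that protein. Here, however, a verified knockout has been tested with her own antibodies in her own cell line. Removing the kinase removes the 55 kDa band, which identifies it. The 49 kDa band is unchanged and is probably nonspecific. She needs no further antibodies or constructs.

Quantification follows the ordinary routine:

1. Use a lysate dilution series to choose a load and exposure within the linear range.
2. Measure the 55 kDa signal, excluding the lower band, and subtract local background.
3. Divide by the total-protein signal for that lane.
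4. Divide each normalized starved value by its matched fed value.

She should repeat this with independent cultures and report the ratios with their uncertainty, showing the knockout lane in the figure.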